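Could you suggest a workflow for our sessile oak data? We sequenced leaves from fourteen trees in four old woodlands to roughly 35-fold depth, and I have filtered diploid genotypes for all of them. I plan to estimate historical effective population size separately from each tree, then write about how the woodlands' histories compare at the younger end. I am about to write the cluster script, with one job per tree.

Submit three PSMC jobs per tree, and pick the time pattern separately for each oak. Vary nothing except `-p`, using `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The latter two subdivide the youngest interval. That may erase a spurious boom in one tree but introduce one in its neighbor, which you can only recognize if you also have the undivided result.

Superimpose the outputs and take whichever has the least pronounced one-interval spikes. A handy measure is the interval's Ne over the larger adjacent Ne, although it has no established cutoff. Leave wide rises alone, and stay with the undivided version if nothing spikes. Where all three spike, draw no conclusion about that period.

Next, confirm that older sections coincide and that trees from one woodland resemble each other, then bootstrap using each tree's selection. List the selections and include the rejected plots. Woodland differences should also hold with everyone on the same pattern.

Roughly the latest thousand generations remain unreliable, which is a long time in oaks. Compare the younger end with SMC++.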